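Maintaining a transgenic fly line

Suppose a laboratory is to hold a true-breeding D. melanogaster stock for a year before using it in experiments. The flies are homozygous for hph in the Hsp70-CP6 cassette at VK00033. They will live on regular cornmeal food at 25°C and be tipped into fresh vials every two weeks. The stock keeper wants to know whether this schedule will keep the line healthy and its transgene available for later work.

The ordinary schedule is sufficient. These flies do need special handling when they develop on hygromycin B: they must be heat shocked to be resistant enough for selection, even though G418, puromycin and blasticidin markers work unheated from the same promoter at the same site. A generation under hygromycin selection therefore receives 30 minutes at 37°C, starting 24 hours after the cross is set up and repeated every two days for a week.

The stock described here eats regular food. With no drug present, its survival does not depend on resistance. The transgene is inherited whether or not its promoter is induced, and homozygous parents pass it to all their offspring. Resistance is needed only in the generation being selected, so warming the preceding generations would serve no purpose and could kill some flies.

The keeper should record the marker and insertion site on the label for whoever uses the line next, keep a backup vial, and continue the fortnightly transfers at 25°C without heat.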